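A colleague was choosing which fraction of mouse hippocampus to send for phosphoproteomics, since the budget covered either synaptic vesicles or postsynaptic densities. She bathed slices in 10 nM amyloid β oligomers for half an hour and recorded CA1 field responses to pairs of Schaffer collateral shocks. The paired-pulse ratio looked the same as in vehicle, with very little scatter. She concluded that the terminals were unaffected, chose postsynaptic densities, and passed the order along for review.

The order should wait, because an unchanged paired-pulse ratio (PPR) under amyloid β does not exclude altered release. Low doses like hers can increase release, while around 400 nM can reduce it.

PPR is read through AMPA receptors. If the first shock normally desensitizes some of them, the second response shrinks. Oligomers that desensitize receptors at rest would lessen that shrinkage, lifting PPR just as increased release lowers it. Small scatter offers no protection against such a bias. This explanation is unreplicated, and labs disagree about whether desensitization normally lowers PPR, so she needs to check her own preparation.

The choice of fraction should rest mainly on FM1-43 unloading or pHluorin imaging, comparing oligomers with vehicle at her dose and exposure. Both report release independently of postsynaptic receptors.

Cyclothiazide provides only supporting evidence, since it can itself alter release and inhibition. She should use it as follows.

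1. Give both groups 100 µM to block desensitization, matching solvent and duration. Run time-matched slices without it to distinguish its effect from drift.
2. Allow at least 10 minutes for stabilization, watching for population spikes.
3. Collect baseline pairs at several intervals, including 25 and 50 ms. Add oligomers or vehicle with cyclothiazide still present, and repeat after 30 minutes.
4. Divide the mean second slope by the mean first slope, and compare the change between groups. A falling PPR with a growing first response supports increased release, and the reverse supports a decrease.
5. In separate slices, add cyclothiazide last. With Δ as the change it causes, test ΔPPR(vehicle) − ΔPPR(oligomers) directly. Masking predicts a positive value and is unsupported unless control PPR rises.

Imaging carries more weight if the two disagree. Should it show altered release, her reason for dropping the vesicle fraction is gone.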